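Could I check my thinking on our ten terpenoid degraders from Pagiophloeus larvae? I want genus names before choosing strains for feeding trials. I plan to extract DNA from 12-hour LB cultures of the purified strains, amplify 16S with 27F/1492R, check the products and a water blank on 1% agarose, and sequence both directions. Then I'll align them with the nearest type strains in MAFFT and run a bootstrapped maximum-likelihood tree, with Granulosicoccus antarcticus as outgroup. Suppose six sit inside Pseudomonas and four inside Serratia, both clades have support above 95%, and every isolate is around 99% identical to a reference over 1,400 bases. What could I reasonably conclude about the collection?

A cell transferred into LB finds abundant nutrients and no terpenoid, divides repeatedly, and is probably entering stationary phase at 12 hours. Its degradation pathways may be switched off, and an occasional descendant may lose a catabolic plasmid. Neither change affects this measurement, because the chromosomal 16S genes remain essentially unchanged through growth, pelleting and lysis. Each is then copied from a pure culture and read in both directions.

Could another tree-building method place those sequences elsewhere? It might rearrange close neighbours separated by a few substitutions. However, Pseudomonas and Serratia differ at roughly 200 of these positions, whereas each isolate differs from its reference at about 14. Changing methods will not plausibly overturn that separation. Serratia has much closer enterobacterial relatives, but nesting among the nearest type strains with support above 95% is good evidence for the genus.

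The collection can therefore be reported as six Pseudomonas and four Serratia isolates, each labelled with its genus, "sp." and a strain number. Around 99% identity does not establish species or show that all ten are distinct strains, and the six-to-four split describes the cultured collection rather than abundance in the larvae. The plan supplies the genus names needed, and representatives of both genera can be chosen for feeding trials by their measured terpenoid degradation.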